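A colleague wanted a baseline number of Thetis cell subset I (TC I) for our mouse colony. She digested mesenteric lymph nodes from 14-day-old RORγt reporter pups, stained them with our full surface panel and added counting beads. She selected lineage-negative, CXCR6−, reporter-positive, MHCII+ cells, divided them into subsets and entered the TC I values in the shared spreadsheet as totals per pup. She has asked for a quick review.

Most people would start from reporter-positive cells too, but TC I make so little RORγt that this loses about half of them in these nodes at this age. RORγt-Cre fate mapping would leave most of the lost cells unlabelled. She should reopen the files, take live, single, CD45+, lineage-negative, CXCR6− cells, and count everything that is MHCII-high and NCAM1+, whatever its reporter signal. A fluorescence-minus-one control sets the NCAM1 boundary. Her existing column can stay if she renames it "RORγt+ TC I". Other ages or tissues would need the gate validated first.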